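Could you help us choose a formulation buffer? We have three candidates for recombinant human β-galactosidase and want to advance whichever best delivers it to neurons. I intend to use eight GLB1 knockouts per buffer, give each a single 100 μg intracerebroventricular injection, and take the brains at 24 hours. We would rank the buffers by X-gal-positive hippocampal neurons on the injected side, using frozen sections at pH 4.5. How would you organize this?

Move the planned harvest to 48 hours, when hippocampal neurons stain. At 24 hours, activity is visible around vessel-like structures but not in neurons, so three useful buffers could all score zero.

Treat that interval as a starting point, because it has no cell counts behind it and may differ among your formulations.

Before dosing the full groups, use your most familiar buffer in two or three knockouts per harvest, at 24 and 48 hours. Run a single staining batch that includes a neuronal marker, wild-type sections and untreated knockout sections.

Entirely blank dosed tissue, with a working wild-type control, should send you to the cannula and enzyme stock. Vessel-only color at both harvests is no reason to discard the buffer. Try 72 to 96 hours next, though any gain from that has yet to be shown.

Keep your original time if the pilot reveals neurons at 24 hours. If they appear only on the second day, collect all three groups at 48 hours and rank the buffers on those sections.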